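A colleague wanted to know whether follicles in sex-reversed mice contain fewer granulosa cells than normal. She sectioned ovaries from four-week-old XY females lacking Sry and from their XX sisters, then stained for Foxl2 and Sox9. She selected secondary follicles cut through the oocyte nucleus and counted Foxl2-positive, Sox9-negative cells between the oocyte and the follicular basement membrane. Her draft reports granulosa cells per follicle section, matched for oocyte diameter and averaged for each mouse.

The count is sound. These two markers can overcount granulosa cells in fetal XY gonads undergoing sex reversal, where feminised supporting-like cells also express Foxl2 and appear to spread beyond the rete. Such tissue calls for Pax8 staining and transcriptome confirmation. Here, however, every scored cell lies inside a growing follicle, between the oocyte and the basement membrane. That position identifies it as a granulosa cell independently of the stain. She should keep her labels and compare the genotypes as planned, with each mouse as one replicate.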